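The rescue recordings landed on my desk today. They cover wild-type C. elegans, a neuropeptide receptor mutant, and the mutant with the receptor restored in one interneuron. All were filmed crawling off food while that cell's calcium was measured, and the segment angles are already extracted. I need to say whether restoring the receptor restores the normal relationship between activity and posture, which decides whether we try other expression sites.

I can only judge rescue with a measure that can tell the strains apart. Summed absolute angles might make all three look alike, since a gain in undulation often comes with a loss of turning. Neither signed means nor phase tests reliably catch that exchange.

So I need two amplitudes. I'll derive eigenworms, the principal components of posture, from wild-type runs and turns, and apply that one basis to every strain. Refitting by genotype would change my ruler. Each frame's projection onto the first two eigenworms gives its undulating shape, and subtracting that shape leaves turning. Adding absolute values along the body gives each amplitude.

Next I'll drop pauses and reversals, align both amplitudes to calcium peaks, and compare roughly two seconds before and after for each animal. Rescue means that the mutant's responses differ from wild type and the restored line's move back.

If the mutant crawls very oddly, the basis may fail, so I'll first check that its reconstructed undulation still travels as a regular wave.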